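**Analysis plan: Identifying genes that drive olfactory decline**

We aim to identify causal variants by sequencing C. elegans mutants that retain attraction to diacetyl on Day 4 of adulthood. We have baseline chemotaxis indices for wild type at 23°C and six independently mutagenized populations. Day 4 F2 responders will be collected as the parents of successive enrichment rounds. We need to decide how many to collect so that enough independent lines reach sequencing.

Only responders that reproduce can yield lines, and their self-sperm will be nearly exhausted. Because mating alone can forfeit offspring, we will apply 25 µM FUdR between hours 48 and 72 after egg preparation, return the worms to seeded, drug-free plates, and cross Day 4 responders with unmutagenized Day 1 males.

The benefit is not widely confirmed, so a wild-type pilot will count viable offspring with and without the pulse, each with and without males. Our minimum collection will equal the desired number of mothers divided by the fertile fraction among pulsed, mated animals.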